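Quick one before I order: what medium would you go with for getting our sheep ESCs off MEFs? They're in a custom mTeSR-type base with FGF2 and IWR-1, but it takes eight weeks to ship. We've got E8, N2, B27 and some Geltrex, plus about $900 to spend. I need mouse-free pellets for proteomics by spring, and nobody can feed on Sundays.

I'd use N2B27 with 20 ng/mL FGF2, 2.5 µM IWR-1 and 20 ng/mL activin A, on recombinant vitronectin. This works for feeder-free cattle ESCs, though it's less established in sheep. Skip the Geltrex, which comes from a mouse tumor and would put mouse proteins in your pellets.

Make the base from equal parts DMEM/F12 and Neurobasal, with 0.5% N2, 1% B27, 1% low fatty acid BSA, GlutaMAX, nonessential amino acids and 0.1 mM mercaptoethanol. Buy activin and vitronectin first, then Y-27632 and any missing basics. Small packs should roughly fit your budget.

Freeze backups, let the MEFs settle out on gelatin for 30 minutes, and plate the floating ESCs at about 1:3 with 10 µM Y-27632 overnight. Run E8 plus IWR-1 and activin alongside as your fallback, though its base suits cattle ESCs poorly. If both struggle, wean the cells through MEF-conditioned medium first.

Split on Mondays and Thursdays, give a double feed late Saturday, and change it early Monday. Allow at least five passages without feeders or conditioned medium, then confirm OCT4 and SOX2 staining and a negative mouse-specific PCR. Harvest midweek and wash three times in PBS so albumin doesn't swamp the spectra.

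Keep IWR-1 for these pellets. Cattle ESCs may need it mainly to counter WNT from feeders, but evidence is mixed and sheep may differ. Before dropping it later, compare OCT4 and SOX2 with and without it for five passages.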